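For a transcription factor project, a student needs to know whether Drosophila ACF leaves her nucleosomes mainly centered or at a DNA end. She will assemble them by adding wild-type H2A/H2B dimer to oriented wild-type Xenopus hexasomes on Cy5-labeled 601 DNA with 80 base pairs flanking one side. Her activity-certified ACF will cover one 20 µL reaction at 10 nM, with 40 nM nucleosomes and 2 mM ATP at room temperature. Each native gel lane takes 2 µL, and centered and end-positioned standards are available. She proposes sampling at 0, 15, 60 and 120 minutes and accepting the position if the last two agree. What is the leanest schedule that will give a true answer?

The particle begins as a hexasome on the 601 sequence, at one end of the DNA. Adding wild-type dimer fills the vacant side and gives an ordinary nucleosome with two equivalent faces. A defective dimer could bias sliding and carry the particle through the center toward an end, but nothing here creates that asymmetry. Any leftover hexasome migrates differently and will be visible in the starting sample.

Once ACF and ATP are present, the nucleosome moves toward the longer flank until the two sides are similar, roughly 40 base pairs each. It then shuttles around that position. One enzyme per four nucleosomes requires turnover, but active ACF should bring the population to a steady distribution within minutes to a few tens of minutes. A 15 minute sample might catch the approach, whereas 30 and 60 minutes should both lie on the plateau.

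Agreement could mislead if the reaction had stalled. Even at a few hundred ATP per enzyme per minute, however, an hour consumes only about a tenth of the supply. The enzyme is certified, and loss of the starting band will itself demonstrate sliding. With symmetric particles, there is no reason to expect a late reversal that a second hour would reveal.

Each aliquot then waits for the gel. It must stop sliding and release ACF, since bound particles would run outside the bands being counted. The usual quench does both. Three aliquots use just 6 of the 20 µL, and none is redundant, because one establishes the start and two establish stability.

Sample at 0, 30 and 60 minutes, stopping each aliquot as usual with EDTA and excess competitor DNA, and run them beside the standards. Accept the position when the last two agree. This is very likely sufficient, and the expected result is mainly centered.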